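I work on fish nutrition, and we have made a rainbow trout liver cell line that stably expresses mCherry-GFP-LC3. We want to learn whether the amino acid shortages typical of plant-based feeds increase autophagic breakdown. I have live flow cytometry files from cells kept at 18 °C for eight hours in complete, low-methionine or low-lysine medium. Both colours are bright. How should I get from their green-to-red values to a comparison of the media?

Since you care about breakdown, treat red as a result in its own right. GFP dims when the reporter enters acid, and mCherry disappears as it is digested. The two can decline almost together, leaving green-to-red nearly flat despite real flux.

First make a trout line carrying mCherry-GFP without LC3 and give it every medium in parallel. Amino acid shortage may alter fluorescence nonspecifically, and a few percent matters when the effect is modest.

Next run a starvation time course. Experience is mixed even in mammalian cells, so check whether and when red falls at 18 °C. Pick an early time when both colours drop beyond replicate noise. If red stays stable in all your media, per-cell ratios are still reasonable.

Within each line, divide each colour's median by its same-plate complete-medium value. Then calculate 1 − (LC3 line's fraction / control line's fraction). For GFP this scores autolysosome formation, and for mCherry it scores degradation.

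Compare media on both scores over at least three independent experiments, verifying that bafilomycin A1 largely blocks the losses.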